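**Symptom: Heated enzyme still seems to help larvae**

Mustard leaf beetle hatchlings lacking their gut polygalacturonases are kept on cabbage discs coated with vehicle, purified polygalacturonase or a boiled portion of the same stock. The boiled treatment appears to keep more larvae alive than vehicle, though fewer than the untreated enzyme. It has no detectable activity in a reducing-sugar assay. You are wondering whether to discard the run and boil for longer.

**Likely cause:** The larvae are using the boiled enzyme as food. Their defect leaves much of the cabbage protein sealed behind cell walls, which makes a trace of exposed protein disproportionately useful. Longer boiling will not remove that value.

**Action:** Keep the run. In the next one, add a fourth group given albumin at the same mass and in the same wetting agent. Choose group sizes on the assumption that both inactive proteins land about halfway between vehicle and active enzyme, and check less favourable positions too. Separating 40% from 65% survival takes about 60 larvae per group, before allowing for shared dishes.

**Interpretation:** Use a Cox model clustered by dish. If albumin and boiled enzyme give similar improvements over vehicle, a general protein benefit is the likely explanation. If boiled enzyme clearly beats albumin, look for contaminants or activity that your assay missed. Measure catalysis against the inactive enzyme, since the vehicle comparison includes both benefits.

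The nutritional explanation is inferred from survival in one species. Confirming it would require measuring uptake.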